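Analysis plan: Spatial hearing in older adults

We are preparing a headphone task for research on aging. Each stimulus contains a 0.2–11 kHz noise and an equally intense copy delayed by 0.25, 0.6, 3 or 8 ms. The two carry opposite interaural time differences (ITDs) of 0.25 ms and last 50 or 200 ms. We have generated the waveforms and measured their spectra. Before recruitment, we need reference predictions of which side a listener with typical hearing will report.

We will first examine level differences across the full spectrum. Long-term phase favors neither side, and letting levels at 500–750 Hz decide would wrongly predict the lag at 0.6 ms.

For delay D and ITD magnitude T, in seconds, the gain at frequency f is 2|cos(πf(D+T))| at the lead-side ear and 2|cos(πf(D−T))| at the other. At 0.25 ms, D equals T and the lag-side ear is never weaker, so we predict the lagging side. At the longer delays, level differences alternate and appear to exert little net pull, so we predict the leading side.

We will then estimate the overlap's timing bias. Momentary ITDs tend to favor the lead as within-band envelopes rise and the lag as they fall, which long-term averaging conceals.

1. We will sum the sounds at each ear and apply gammatone filters spanning 0.2–1.5 kHz.
2. We will extract Hilbert envelopes and phases, dividing interaural phase difference by 2πf to obtain instantaneous ITD.
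3. For each band and ear, we will standardize the envelope derivative by its mean and standard deviation during the overlap, giving z.
4. We will calculate 1/(1+exp(−z)) and multiply the two ears' weights.
5. We will accumulate weighted ITD histograms over the whole stimulus, average across bands and about 100 noise tokens, and read their shift and skew.

The unweighted overlap histogram should center near zero, and weighting should not shift it for independent noises.

Participants will also hear independent noises. Subtracting those responses from identical-noise responses will estimate the overlap's contribution, which should grow with duration and vanish by delays of about 16 ms. We will allow two-image reports, which become common beyond roughly 4 ms.

Envelope weighting is plausible but unproven, and the behavioral evidence is narrow. We will therefore pilot the shortest delays in both younger and older adults and calibrate responses before reporting angles.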